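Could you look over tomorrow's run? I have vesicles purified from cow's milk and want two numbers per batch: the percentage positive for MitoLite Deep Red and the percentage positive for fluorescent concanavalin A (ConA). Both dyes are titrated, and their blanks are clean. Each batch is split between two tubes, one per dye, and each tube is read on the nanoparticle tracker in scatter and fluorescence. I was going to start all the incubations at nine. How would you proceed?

Divide each tube's fluorescent concentration by its own scatter concentration and multiply by 100. Those are the two percentages you need, and starting everything at nine is fine.

Timing becomes a concern when ConA and MitoLite are incubated in the same sample, where MitoLite detection can almost disappear unless it goes in first. Your dyes each have their own tube, so they cannot interfere that way. Use your titrated concentrations, keep incubation times consistent between batches, flush the cell between readings as usual, and report both percentages with their replicate variation.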